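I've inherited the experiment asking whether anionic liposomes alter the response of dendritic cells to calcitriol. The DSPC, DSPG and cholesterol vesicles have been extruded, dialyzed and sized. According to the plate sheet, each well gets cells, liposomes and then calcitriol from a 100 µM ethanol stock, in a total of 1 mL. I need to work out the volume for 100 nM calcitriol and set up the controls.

Normally I would calculate the dose from the amount of drug added, which fails if drug is discarded on its way to the cells. That happens when calcitriol is dried into a DSPC and cholesterol film. Only around 2% remains after extrusion and dialysis, with either surface charge, and I would then want unsaturated DOPC to get closer to 60%.

Here, though, the calcitriol goes straight from ethanol into the well. It never meets the extruder or the dialysis bag, so everything I pipette reaches the culture. I have no reason to change the lipid or apply a retention factor.

The standard calculation stands. The volume is 0.1 µM × 1,000 µL / 100 µM, which is 1 µL per well and gives 0.1% ethanol. I'll set up vehicle alone, liposomes alone, calcitriol alone and the combination. Every well will get the same ethanol concentration, and both liposome groups will get the same lipid dose. I'll record the treatment as 100 nM total calcitriol.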